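When you screen transmembrane helices for their ability to help another peptide cross a bilayer, water penetration misranks designs whose polar residues sit at different depths. Water entry peaks with those residues at intermediate depth, while the crossing barrier generally keeps falling as they approach the midplane. A central polar pair can admit slightly less water than a near-terminal pair yet help crossing more, so keeping only the wettest designs can discard your best one. Central polar or charged residues deplete lipid tails at the midplane without drawing in extra water. This depletion itself lowers the barrier and accounts for a considerable part of their benefit. This happens in Martini 2 simulations of leucine-rich helices assisting an amphiphilic helical peptide. Results differ between labs, so check it in your own system.

1. Among otherwise matched designs, prefer those with deeper polar residues. Do not reject a central design for its low water count.

2. Count lipid tails as well as water, simulating each helix alone in the bilayer for 1 μs. Average the number of tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane. Fewer beads mean more depletion. Average the number of water beads within 2.5 nm laterally and 2.0 nm of the midplane. This is a workable way to see the disruption that water misses.

3. Check matched central, intermediate and near-terminal designs against a fully hydrophobic reference, using replicas because water counts can differ by only a few percent. If the two counts rank the designs differently, or the differences are lost in noise, compute crossing barriers for the central and wettest designs before discarding either.

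4. If you need a numerical ranking across depths, first try ordering designs by tail depletion relative to the reference, using water to break ties. This rule is not a validated score.

Water counts do track the barrier well when designs differ only in which uncharged polar residue forms a patch running along the helix. Tail depletion and easier crossing also occur with a single central charge of either sign. With other force fields, other crossing peptides or real membranes, take neither the depth trend nor a water ranking for granted, and compare crossing directly for central and shallower designs. If your Martini 2 designs differ only in the uncharged residue forming such a patch, rank them by water. If they differ in residue depth or in a central residue, count tails too and keep dry central designs on your shortlist.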